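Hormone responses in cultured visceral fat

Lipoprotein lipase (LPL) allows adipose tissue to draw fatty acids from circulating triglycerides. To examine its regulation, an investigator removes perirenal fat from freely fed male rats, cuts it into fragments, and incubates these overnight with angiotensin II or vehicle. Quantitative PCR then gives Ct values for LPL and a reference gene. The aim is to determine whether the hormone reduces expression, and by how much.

An explant's response depends on the hour at which it left the animal. Angiotensin II suppresses LPL through phospholipase C β4, which is plentiful from the middle of the light phase until darkness. Fat removed at lights-on or mid-dark can therefore appear insensitive, even from well-fed donors. Collect about six hours after lights-on, leaving food available throughout. A start two or three hours after lights-on is untested and lies close to an unresponsive time. Because the evidence is limited, first compare suppression in fat taken at lights-on and six hours later.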